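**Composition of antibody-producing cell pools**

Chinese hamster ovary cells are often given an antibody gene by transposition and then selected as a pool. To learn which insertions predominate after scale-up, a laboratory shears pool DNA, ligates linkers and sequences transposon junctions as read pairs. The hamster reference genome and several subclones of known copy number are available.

All reads from an insertion share one flank, so local reference differences can make them fail a 95% identity filter together, erasing even the leading insertion. Align with BWA-MEM and filter instead on mapping quality, three exact junction bases and 60 aligned bases. Abundant insertions also exhaust shear lengths, even with statistical correction, so report each site's share of distinct random linker tags (UMIs), or check raw reads. Evidence is limited to one cell line. Test any cutoff on the subclones, expecting k sites near 1/k each for k copies.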